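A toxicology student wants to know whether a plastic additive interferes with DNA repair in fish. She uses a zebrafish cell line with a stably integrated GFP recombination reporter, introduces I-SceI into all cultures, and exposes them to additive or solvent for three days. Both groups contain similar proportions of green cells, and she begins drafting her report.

**What could a quick verdict of "no effect" miss?** It could miss real inhibition. If the additive produces fluorescence without I-SceI, extra green cells can offset those lost from repair.

**How can she find out?** She should repeat both exposures identically, omitting I-SceI. Equal backgrounds would support her original reading, whereas simply adding replicates would preserve any bias.

**What if the additive raises background substantially?** She should call the result confounded and measure repair of pre-cut, non-replicating plasmids relative to intact ones in each group. This provides supporting evidence about chromosomal repair, though not proof.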